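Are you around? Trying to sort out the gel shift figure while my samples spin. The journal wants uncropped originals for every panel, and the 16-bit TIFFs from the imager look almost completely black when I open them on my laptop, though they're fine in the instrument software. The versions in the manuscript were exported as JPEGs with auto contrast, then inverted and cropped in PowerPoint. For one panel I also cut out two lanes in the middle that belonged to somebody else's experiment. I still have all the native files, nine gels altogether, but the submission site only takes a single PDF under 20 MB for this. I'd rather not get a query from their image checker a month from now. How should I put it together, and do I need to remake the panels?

Yes, I'd remake the panels from the native files, which removes the JPEG artefacts and any clipping from auto contrast. Inverting and cropping are fine, but an unmarked splice is just what an image checker will flag.

Your TIFFs are almost certainly healthy. They look black because the signal occupies a small part of the 16-bit range and your laptop's viewer doesn't rescale it.

- Open copies in Fiji and set Image > Adjust > Brightness/Contrast linearly across each whole gel, keeping faint bands and some grey background visible. Convert to 8-bit, invert and save as PNG or TIFF. The instrument software's publication export also works. Keep any quantification on the raw data.
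- Crop the new panels from those same images, so that figures and originals match.
- For the spliced panel, leave a white gap or draw a clear line at the join. Add to the legend: "All lanes are from the same gel and exposure; the line marks the removal of two unrelated lanes."
- Make one page per gel, showing the full image, including wells and edges. Label the figure panel, lanes and markers, and box the cropped regions. Leave your colleague's lanes visible, marked as unrelated, and let them know, since these files are often published.
- State on the first page that the images were inverted and linearly adjusted across the whole image.

PowerPoint is fine for assembly if you turn off image compression before inserting the files. Nine greyscale gels at around 1,500 to 2,000 pixels wide will probably fit under 20 MB. If not, use high-quality JPEG compression once, at PDF export.

Before uploading, compare each panel with its original in the finished PDF, checking orientation, lane order and faint bands. Keep the native files untouched in case the journal asks for them.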